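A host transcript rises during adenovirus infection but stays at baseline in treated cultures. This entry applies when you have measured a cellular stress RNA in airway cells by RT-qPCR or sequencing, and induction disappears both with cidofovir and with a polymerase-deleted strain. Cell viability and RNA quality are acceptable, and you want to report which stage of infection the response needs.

**Possible causes.** The response may need replication, or it may need more viral RNA than unamplified genomes supply. The drug and the deletion remove both together.

**Action.** Seek an existing mutant that fails to replicate for another reason yet transcribes strongly. ICP4-deficient virus serves this purpose in HSV-1, but you must verify that any adenovirus candidate has both properties. Run it with mock, wild type, and the two blocks, measuring genomes and the host transcript throughout.

Add spike-in standards to equal quantities of total RNA ahead of ribosomal depletion, and make sure rRNA has not changed. Divide viral reads by spike-in reads and multiply by one million. Avoid percentages of the library, which shift as host RNA changes.

**Interpretation.** Induction without genome amplification, confirmed by an independent assay, rules out a strict requirement. It does not identify the trigger. Absent induction supports dependence when viral RNA matches that of an inducing infection. If no nonreplicating strain gets that high, report that polymerase blockade prevents the response and that the reason is unresolved.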